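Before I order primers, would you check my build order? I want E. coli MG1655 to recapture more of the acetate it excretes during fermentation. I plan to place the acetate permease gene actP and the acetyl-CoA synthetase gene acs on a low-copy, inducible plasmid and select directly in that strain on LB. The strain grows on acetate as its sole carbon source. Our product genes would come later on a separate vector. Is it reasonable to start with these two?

Cells hold little CoA, so a thioester they cannot recycle may drain it even when formed slowly. That is why a transporter and activating enzyme can apparently become unclonable through leaky expression and trace substrate in LB, unless a consuming enzyme accompanies them.

Your strain grows on acetate, however, and the product here is acetyl-CoA, which central metabolism continually consumes. You need no extra enzyme. Assemble the two-gene plasmid as planned, plate without inducer, sequence a few colonies and confirm activity. Add the product vector afterward.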